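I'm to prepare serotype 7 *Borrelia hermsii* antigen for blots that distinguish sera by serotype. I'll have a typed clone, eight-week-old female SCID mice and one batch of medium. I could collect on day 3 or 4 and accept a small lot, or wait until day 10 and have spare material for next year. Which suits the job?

Waiting means trusting a lineage to stay uniform because nothing is attacking it. Yet selection only sorts variants. If they arise unprompted, they keep arising when it's gone.

These mice won't clear my founder, but vmp gene conversion will carry on beside it. A late lot could contain other Vmps, and I might read antibodies to those as reactivity with serotype 7.

Multiplying switching rate by generations suggests 5 percent variants at most, but I can't lean on that. Limited evidence says that most day-10 SCID cultures are mixed enough for routine typing to notice, and the excess is unexplained.

I'll take the small lot. Undetectable switching on day 3 is a finding from immunocompetent mice, so I'll fix the day by typing serial pilot samples. Then I'll keep outgrowth short, compare each culture's expression-locus digest and trace with saved inoculum DNA, and pool only those that pass.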